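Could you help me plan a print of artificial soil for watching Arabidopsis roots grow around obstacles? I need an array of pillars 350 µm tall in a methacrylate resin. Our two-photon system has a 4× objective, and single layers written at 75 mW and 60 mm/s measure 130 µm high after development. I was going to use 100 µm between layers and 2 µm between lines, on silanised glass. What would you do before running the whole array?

I would let developed pillars decide the distance between layers. Although 100 µm gives nominal overlap, the stack may shrink, bend or detach in the developer. The real limit could be around a fifth of your 130 µm, though evidence for that ratio is limited to one resin and lens.

1. Print 100 × 100 × 350 µm pillars at layer spacings of 5 µm and then 10–100 µm in tens. Keep your silanised glass and 2 µm lines.
2. Repeat at several powers and speeds, checking that single layers survive each.
3. Develop exactly as you will the array. Take side images, score survival and shape, and plot height divided by 350 µm against spacing.
4. Pick the coarsest spacing that dependably leaves straight pillars close to target. Going much finer risks overgrowth.
5. Hold that spacing and increase scan speed to cut the run time, confirming that pillars still develop properly.
6. Image a patch of the array before and after development.

If widely spaced pillars fail, bring their layers closer. A brighter or slower beam is unlikely to make them sound.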